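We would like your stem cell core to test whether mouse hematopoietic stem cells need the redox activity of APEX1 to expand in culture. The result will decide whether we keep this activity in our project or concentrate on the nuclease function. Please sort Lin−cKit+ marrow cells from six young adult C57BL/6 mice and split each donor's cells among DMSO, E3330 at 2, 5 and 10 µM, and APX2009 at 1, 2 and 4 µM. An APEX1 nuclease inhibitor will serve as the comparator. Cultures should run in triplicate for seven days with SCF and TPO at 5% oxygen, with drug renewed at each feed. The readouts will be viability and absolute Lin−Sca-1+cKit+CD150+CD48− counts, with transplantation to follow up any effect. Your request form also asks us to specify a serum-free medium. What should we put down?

E3330 and APX2009 are both fairly lipophilic quinones, so I have to think about what the medium will do to them as well as whether it supports stem cells. Most standard serum-free media contain a good deal of albumin. It carries lipids and protects cells, but it also binds hydrophobic compounds and has a free thiol. At your low micromolar doses it could be in large molar excess, leaving much less free drug than you intended. You might then see no effect and drop the redox activity without having inhibited it. A response to the nuclease inhibitor wouldn't reassure me, since a different molecule will bind albumin differently.

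The other common additive that concerns me is 2-mercaptoethanol. It helps cells take up cystine, but thiols can also reduce or react with quinones and alter the very redox conditions you are testing. A proprietary formulation could contain this or other antioxidants at undisclosed levels.

Mouse stem cells can expand with polyvinyl alcohol in place of albumin, using just the SCF and TPO you have chosen, so I don't expect its removal to undermine the culture. The polymer may associate with some drug, but probably much less. Selenium in the usual supplement supports thioredoxin reductase, and F-12 contains some cysteine, but the cells need these and I would keep them. Donor variation and drug decay worry me less, because you split each donor across treatments and renew the compounds.

Without albumin, the same nominal dose may be more toxic, and quinones can stress cells independently of APEX1. Your dose ranges and viability readout should reveal outright toxicity, while transplantation will test whether a change in markers reflects stem cell function. Neither establishes that APEX1 was the target.

I would put down albumin-free Ham's F-12 with 0.1% polyvinyl alcohol (87 to 89% hydrolyzed), 1× insulin, transferrin, selenium and ethanolamine supplement, 10 mM HEPES, glutamine and penicillin/streptomycin, plus 10 ng/mL SCF and 100 ng/mL TPO, with no added thiols. I am fairly confident this gives the inhibitors a fair test, though less sure that these doses will be sufficient. Before you abandon the redox activity on a negative result, confirm in this medium that the drugs suppress an APEX1 redox-dependent response, such as NF-κB target gene expression.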